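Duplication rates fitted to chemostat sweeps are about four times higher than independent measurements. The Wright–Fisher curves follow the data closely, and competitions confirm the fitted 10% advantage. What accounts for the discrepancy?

My best bet is the Wright-Fisher model itself. It omits overlapping generations, nutrient-dependent growth and startup, and with s near 0.1 it can inflate chemostat rates severalfold. The slope of a sweep gives s, but the rate is inferred from its timing, so any head start gets counted as extra mutation. Neither good fits nor competitions test the rate.

The bias may differ in your setup, so simulate a chemostat from inoculation with your measured rate μ and s, then fit that with Wright-Fisher. If the excess reappears, refit your data with the chemostat model or divide by the simulated excess.

If not, duplications may have been present at time zero, at frequency f0, making the fitted rate about μ + s × f0. A fourfold excess needs an f0 of only 30μ, usually below detection, and growing the inoculum can supply much of that. Measure f0, simulate the preculture, or fix μ and see whether a plausible f0 fits.

Next, check the clock, since about 14 uncounted generations of selection give the same error. Check units too, since doublings versus volume changes gives a factor of 1.44, and per division versus per daughter gives two. An undersized Ne can also inflate the rate if it leaves the model waiting for mutations. Finally, check whether the independent assay detects the same range of duplications, and repeat it under nutrient limitation.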